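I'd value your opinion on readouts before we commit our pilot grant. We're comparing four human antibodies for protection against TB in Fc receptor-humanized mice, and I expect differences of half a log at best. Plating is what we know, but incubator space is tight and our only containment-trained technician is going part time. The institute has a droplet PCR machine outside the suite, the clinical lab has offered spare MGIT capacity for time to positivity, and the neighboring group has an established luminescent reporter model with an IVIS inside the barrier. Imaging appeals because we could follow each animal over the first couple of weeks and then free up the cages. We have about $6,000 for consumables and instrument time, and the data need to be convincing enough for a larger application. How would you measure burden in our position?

I'd keep plating, with one harvest at about day 21, because CFU can resolve half a log and will convince reviewers. Budget for the extra cage week, since lung burdens in these mice can lag behind wild type at day 14, which may leave less room to see protection. Dose the day before challenge and again on day 10. Use 10 to 12 mice per group, including an isotype control, across two balanced runs. Quadrant plates save incubator space, and frozen homogenate provides a backup.

- MGIT is the best fallback if plating is unmanageable. Calibrate it against CFU in lung homogenates, and confirm that the lab accepts animal samples.
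- IVIS is unlikely to work, because early lung burdens usually sit near or below its detection limit. Check your neighbors' early signal against CFU before spending anything.
- Droplet PCR also counts dead bacteria, blurring small differences, and requires validated inactivation.

Design the pilot to compare each antibody with isotype, since ranking them would take many more mice.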